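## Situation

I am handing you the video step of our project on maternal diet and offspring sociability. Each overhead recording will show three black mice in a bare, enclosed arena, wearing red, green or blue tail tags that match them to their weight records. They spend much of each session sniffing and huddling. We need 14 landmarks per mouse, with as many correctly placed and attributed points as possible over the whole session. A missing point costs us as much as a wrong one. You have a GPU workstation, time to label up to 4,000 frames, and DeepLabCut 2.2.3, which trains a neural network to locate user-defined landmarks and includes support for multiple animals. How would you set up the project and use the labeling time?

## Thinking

Three mice naturally suggest multi-animal mode, with identity learned from the tags. That pipeline detects landmarks, assembles them into bodies and stitches those into tracks, so we would be trusting assembly to survive huddling. Suppose it doesn't. With black bodies overlapping, the links between points become ambiguous, and correctly detected landmarks get dropped or passed to a neighbor. Both outcomes cost us equally, and they would cluster in the behavior that fills much of each session.

Do we need assembly at all? The arena is enclosed, and there is always one red, one green and one blue mouse. A standard single-animal project could treat red nose, green nose and blue nose as different landmarks. I know that this mode returns a best position for every landmark in every frame, and that identity mistakes do not carry forward.

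The strongest objection is that a nose is far from its tail tag. A deep network can draw on context a body length away if the frames are suitably scaled, but it needs many examples, and 4,000 frames of a bare arena is generous. Hidden tags worry me more, since tracking could carry identity through those moments. However, tags will mostly vanish in huddles, just where tracks also tend to break. Learning individual mice instead of colors seems unlikely if we label many different trios.

On balance, I expect assembly to lose more points than direct labeling misattributes, though I am only moderately confident. The same annotations can be converted between formats, so that is cheap to test. After about 1,500 frames, I would train both on most of them and count correctly placed and attributed points in held-out sessions, switching only if multi-animal mode wins.

So I would set up a single-animal project with 42 landmarks named by tag color. Those first frames would span sessions and favor close contact, and the remaining 2,500 would go in rounds to frames the network gets wrong. For the final output, I would keep every prediction regardless of confidence, because a blank can never score.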